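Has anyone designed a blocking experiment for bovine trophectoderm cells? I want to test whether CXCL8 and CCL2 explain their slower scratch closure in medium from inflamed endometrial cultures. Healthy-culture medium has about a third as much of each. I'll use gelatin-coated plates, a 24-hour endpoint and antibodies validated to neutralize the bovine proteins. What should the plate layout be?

**Accepted answer:** Species cross-reactivity would normally come first, but your antibodies are validated for cattle. Think instead about how the healthy and inflamed conditions differ only in amount. Where a moderate signal promotes a behaviour and a strong one suppresses it, wiping the signal out may suppress it too.

Saturating your inflamed medium could then give no improvement, and you would discard the right candidates. Human trophoblasts seem to need baseline CXCL8 and CCL2 yet slow down in excess. Whether bovine cells do is something to check.

Lay out the plate to find a dose that removes just the excess. Use 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, extending to full blockade if necessary, for each antibody alone and both together. Duplicate the series in healthy medium, and add IgG-matched isotypes to both. If full blockade doesn't slow the healthy wells, saturation is fine. If it does, choose the lowest dose that spares them while bringing inflamed wells close to healthy isotype closure.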